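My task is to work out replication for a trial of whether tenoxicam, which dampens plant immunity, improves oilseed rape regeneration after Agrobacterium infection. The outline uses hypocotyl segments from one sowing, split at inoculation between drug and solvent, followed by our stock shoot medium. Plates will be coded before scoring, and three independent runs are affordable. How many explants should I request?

Biased counting would be most people's worry, but the coded plates deal with that. What bothers me is that every replicate would start treatment at the moment of challenge. If tissue must be made less responsive in advance, more replicates will merely measure the wrong window more precisely. Splitting my hypocotyls at inoculation could produce a convincing negative for a useful drug.

Chinese cabbage gains roughly 40% more shoots from tenoxicam at germination, probably through lowered defences, and none from treatment at co-cultivation or shoot induction. Other Brassica attempts have failed, so I can only suspect the same for rape hypocotyls.

I'll allocate treatments before sowing, giving 50 µM at each of those stages separately, alongside solvent-only infected and uninfected controls. Five groups of 50 explants in three runs makes 750. Because infection also suppresses regeneration and raises the NAA optimum in Chinese cabbage, I'll request an extra batch first, to test our stock NAA level and several higher ones on inoculated hypocotyls at constant cytokinin.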